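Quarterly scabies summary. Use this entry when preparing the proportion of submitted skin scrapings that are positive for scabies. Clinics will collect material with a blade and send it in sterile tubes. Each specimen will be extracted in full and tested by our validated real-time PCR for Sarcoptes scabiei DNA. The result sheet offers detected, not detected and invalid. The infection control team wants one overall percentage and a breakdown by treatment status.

Each result arises when DNA released from a scraping is amplified and the signal meets the assay's acceptance criteria. Whole mites and broken ones can both supply that DNA.

Broken material causes trouble in microscopy, where a checklist limited to intact mites, intact eggs and pellets scores a fragment-only slide as negative. In this workflow nobody has to recognise an intact shape, so the three existing result options are sufficient.

1. Export all scabies PCR results for the quarter, selecting by collection date. Using the same date field each time prevents specimens from falling into two reporting periods.

2. Confirm that each run's positive, negative and extraction controls passed. Failed controls can indicate contamination or a reaction failure, either of which would distort the percentage.

3. Check the internal control for every specimen with no target signal. Inhibition can imitate a negative, so repeat failures according to the assay procedure and mark unresolved ones invalid.

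4. Keep one final result per specimen. Otherwise, repeated tests would give troublesome samples extra weight.

5. Apply the validated calling criteria unchanged. Consistent criteria allow one quarter to be compared with the next.

6. Calculate positivity as 100 × detected / (detected + not detected). Give the number of invalid specimens alongside it, since they provide no answer in either direction.

7. Repeat the calculation for treated and untreated patients. DNA can persist after mites die, so detection after treatment does not by itself show continuing infestation.

8. Label the figure as the percentage of valid scrapings with scabies DNA detected. This describes what was measured, as a scraping can miss the mites on an infested patient.

9. Have a colleague check the totals against the export to catch transcription errors. Then send the overall percentage and treatment breakdown to infection control as calculated, with no fragment category or adjustment.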